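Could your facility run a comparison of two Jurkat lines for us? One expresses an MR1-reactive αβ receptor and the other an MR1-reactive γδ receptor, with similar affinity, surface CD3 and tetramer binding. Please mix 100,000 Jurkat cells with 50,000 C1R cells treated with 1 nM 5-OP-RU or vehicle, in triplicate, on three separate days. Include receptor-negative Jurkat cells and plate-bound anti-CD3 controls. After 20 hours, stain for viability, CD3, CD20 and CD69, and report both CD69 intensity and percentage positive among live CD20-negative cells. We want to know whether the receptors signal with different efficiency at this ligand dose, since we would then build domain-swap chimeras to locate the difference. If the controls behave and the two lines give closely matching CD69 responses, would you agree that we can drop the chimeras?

Similar affinity, surface CD3 and tetramer binding remove the obvious ways in which unequal ligand capture could offset unequal signalling. Vehicle and receptor-negative controls cover activation unrelated to the receptor and ligand, while anti-CD3 checks that both lines can respond. Excluding CD20-positive events keeps C1R cells out of the measurement. Triplicates on three days should make a close match reproducible.

What that match means depends on whether CD69 could still have gone higher. 5-OP-RU is an extremely potent ligand, and 1 nM may be ample with one presenting cell for every two Jurkat cells. CD69 is a sensitive response that accumulates over hours and then levels off. By 20 hours, a receptor delivering a modest signal and one delivering several times more could both have driven it to its plateau. Reporting intensity helps when the percentage positive has reached its limit, but the amount of CD69 per cell has a limit too.

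None of the controls locates that plateau. Plate-bound anti-CD3 is a different stimulus and may produce a different maximum, so even a response below it would not prove there was room to rise. If one receptor needed ten times more ligand for a half-maximal response, but both were saturated at 1 nM, the lines would match on every day. Restricting the question to this dose does not solve the problem, because equal CD69 at this dose could still conceal unequal signalling upstream. The chimeras would then be abandoned despite a real difference for them to map.

Saturation is plausible rather than certain, and checking it costs far less than either building chimeras needlessly or dropping them wrongly. A match at 1 nM alone would not justify dropping them. The facility should run the comparison with a 5-OP-RU dilution series extending from above 1 nM down to concentrations that give baseline CD69, adding an early reading at about four hours. If the curves overlap through their rising portions, the chimeras can reasonably be dropped. A reproducible shift would be grounds to build them.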